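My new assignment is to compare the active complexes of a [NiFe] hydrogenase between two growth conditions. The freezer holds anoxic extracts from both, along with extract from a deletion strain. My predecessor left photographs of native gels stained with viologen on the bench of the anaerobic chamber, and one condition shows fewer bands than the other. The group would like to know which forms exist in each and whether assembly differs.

A band appears where an enzyme oxidizes enough hydrogen to colour the dye. Hydrogen also helps reactivate oxidized enzyme, so the pattern reflects the gas as well as the proteins. Dissolved H2 is about 0.8 mM times its partial pressure in atmospheres, which means those old gels saw roughly 30 µM. Complexes respond unequally to so little, and even a dominant one could have stayed blank.

I therefore need fresh, chilled, anoxic gels with equal loads of all three extracts. Inside the chamber, I will seal one in anoxic buffer with 1 mM benzyl viologen. Then I will flush the vessel with 100% H2 at a safely vented station, keep it under that gas, and photograph it unopened until no new bands emerge. A duplicate under chamber gas, matched for load, dye and time, will be only a comparison. I want that check because the evidence is qualitative and rests on one enzyme.

Bands absent from the deletion go for mass spectrometry. Before calling any loss disassembly, I will slice the lanes and see whether subunit distributions actually shift.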